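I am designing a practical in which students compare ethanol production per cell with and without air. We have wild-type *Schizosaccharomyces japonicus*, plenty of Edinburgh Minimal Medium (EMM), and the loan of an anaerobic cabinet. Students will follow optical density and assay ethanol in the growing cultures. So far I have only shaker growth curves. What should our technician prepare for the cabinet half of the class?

Have the technician rehearse the anaerobic growth before making medium for everyone. This yeast uses hopanoids in place of sterols and can grow about as fast without air as with it in EMM at 37 °C. However, laboratories disagree about anaerobic growth in EMM, and nobody knows why. Your shaker curves cannot settle the matter.

Grow aerobic overnights at 30 °C in EMM and in yeast extract with supplements (YES). In the cabinet, at the class temperature, passage each in its own oxygen-purged medium until exponential growth ends. Only then inoculate the rehearsal flasks, because lipids made in air can support a few misleading divisions. Run aerobic partners, and include anaerobic *S. pombe*, whose continued growth would suggest stray oxygen.

If anaerobic EMM supports growth, time the lesson from that curve. If it fails while aerobic EMM and anaerobic YES succeed, teach with YES in both halves of the class. Buffered, supplemented yeast nitrogen base is a tested defined option. Neither substitute needs ergosterol or Tween 80.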